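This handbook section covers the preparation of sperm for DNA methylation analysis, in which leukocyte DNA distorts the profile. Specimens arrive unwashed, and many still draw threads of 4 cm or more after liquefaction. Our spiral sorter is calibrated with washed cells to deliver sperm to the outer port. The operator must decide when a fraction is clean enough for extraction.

1. Record the thread length. Above 2 cm, expect interference with sorting even after dilution.
2. Bring 1 mL of semen to 50 mL with buffer. Four passes leave about 3 mL, so check that the dead volume is smaller.
3. Spike a separate test portion with fluorescent 10-µm and 6-µm beads to trace leukocytes and sperm, respectively.
4. At the calibrated flow rate, plan four passes, reloading the outer fraction and discarding the inner. **Do not extract after one pass because the sperm yield looks good.** Most large particles may have come along. The first one or two rounds chiefly condition the fluid, perhaps by clearing gel, so that later rounds can purify.
5. Count beads and sperm every round. Multiply the individual bead fractions retained, because repeating the first value would greatly overestimate final carryover.
6. Finish when imaging shows large beads back at the inner wall and purity meets the assay limit. If they stay outward, prewash or dilute more.
7. Stain for leukocytes before extraction, since this procedure rests on limited evidence from beads.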